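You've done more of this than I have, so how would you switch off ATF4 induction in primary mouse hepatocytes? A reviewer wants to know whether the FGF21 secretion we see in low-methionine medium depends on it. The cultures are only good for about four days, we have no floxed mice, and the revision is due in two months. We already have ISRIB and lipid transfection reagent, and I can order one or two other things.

I'd use siRNA against Atf4, which tests the reviewer's question directly and fits your culture window. Order two independent siRNAs with a non-targeting control.

Transfect about four hours after plating, once the cells have attached, at 20 to 25 nM with an siRNA-suitable lipid such as RNAiMAX. Change the medium next morning, switch to low-methionine or matched control medium at 36 to 48 hours, and collect 16 to 24 hours later. Use serum-free medium or dialysed serum to keep methionine defined.

Measure secreted FGF21 normalised to cell protein, along with Fgf21, Atf4 and Asns mRNA. Confirm ATF4 protein loss in a parallel well about six hours into restriction, since basal levels may be too low to judge. Check viability too, because ATF4 loss can sensitise cells to starvation.

Run ISRIB at 200 to 500 nM alongside as supporting evidence. I wouldn't rely on it alone, because it weakens under strong stress and methionine restriction can induce ATF4 partly independently of eIF2α phosphorylation. Under cysteine/methionine starvation, it can leave ATF4 protein partly induced even when an ATF4 luciferase reporter is back at baseline. Your hepatocytes may differ, so blot the ISRIB wells too before reading persistent FGF21 as ATF4-independent.

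If your first prep gives less than about 70% knockdown, spend the second order on adenoviral Atf4 shRNA with a matched control, as hepatocytes transduce very efficiently. Check the delivery time now, so there is still room for three independent preps.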